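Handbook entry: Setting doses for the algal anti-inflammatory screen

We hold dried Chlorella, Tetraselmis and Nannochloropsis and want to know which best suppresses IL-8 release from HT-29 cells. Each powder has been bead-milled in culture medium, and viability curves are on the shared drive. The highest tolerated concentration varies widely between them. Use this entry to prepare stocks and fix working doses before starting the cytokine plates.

1. Remake the stocks, washing before milling. Dried-on residues, possibly salts, can force doses too low to show activity.
2. Gently suspend each powder at 10% w/v in isotonic medium, pellet slowly and repeat. Intact cells retain their contents while residues leave.
3. Restore the volume and mill at 4°C to limit heating.
4. Repeat the viability curves for the full exposure, since tolerance may rise slightly or by orders of magnitude. Screen at half each new limit.
5. Check the washes for toxicity, protein and pigment, because leakage also makes extracts milder.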